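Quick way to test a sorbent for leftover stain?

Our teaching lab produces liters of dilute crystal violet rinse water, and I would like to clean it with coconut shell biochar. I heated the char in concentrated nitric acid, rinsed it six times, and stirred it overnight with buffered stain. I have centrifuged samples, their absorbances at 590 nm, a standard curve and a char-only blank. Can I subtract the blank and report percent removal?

Best answer: Hold back the percentage until you have compared full spectra. Nitric-oxidized biochar can release brown fragments even after thorough rinsing. These appear to bind dissolved dye and can move its band roughly 35 nm toward longer wavelengths. A low reading could therefore credit your char with stain that is still in the water. Your blank cancels the fragments' color but leaves their effect on the dye uncorrected.

Stir char in stain-free buffer at the same dose, pH and duration, then centrifuge. Brown liquid is a warning. Scan that liquid, your treated sample and a stain-only control. After subtracting the first spectrum from the second, the peak position and shape should match the control within replicate scatter. The evidence for this effect is narrow, so only your scans can tell you whether crystal violet is affected.

If the dye's signal is unaltered, use 100 × (C0 − Cf)/C0, with control concentration C0 and residual concentration Cf. Otherwise, report the shift and measure removal by a separately validated method, such as chromatography with spike recovery.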